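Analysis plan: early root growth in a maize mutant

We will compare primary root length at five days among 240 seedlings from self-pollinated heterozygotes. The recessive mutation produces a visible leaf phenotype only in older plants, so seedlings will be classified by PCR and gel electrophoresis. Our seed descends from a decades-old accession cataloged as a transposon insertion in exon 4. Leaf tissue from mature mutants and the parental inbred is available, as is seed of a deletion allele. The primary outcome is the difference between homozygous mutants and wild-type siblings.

Qualification of the marker. No experimental crosses will be made until the cataloged lesion has been tested in our material, because a correct phenotype does not establish a correct annotation. In Drosophila, for example, ebony e^1 can amplify like wild type across its listed insertion, whereas e^11 offers a dependable deletion of about 500 bp. Evidence from different laboratories is mixed and may not extend to this accession. We will therefore amplify across the exon 4 site in mature mutants, the inbred and a no-template control.

Decision rule. If mutants lack the normal product and junction sequencing confirms the insertion, we will use three primers. If they give the normal product, we will reject the site. Flanking primers would then mislabel about three quarters of seedlings, and an added transposon primer would at best merge mutants with heterozygotes. Such a result would not exclude an insertion elsewhere.

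Replacement assay. Following rejection, we will adopt the deletion allele. Overlapping amplicons from homozygotes and the inbred will locate the deletion, and sequencing will define its ends. With primers outside both ends, a wild-type product of length L and a deletion of length D predict L for wild type, L − D for mutants, and both for heterozygotes. Should the original allele prove essential, we will instead sequence the parents for a tightly linked polymorphism.

Validation. Known examples of each genotype will undergo the seedling extraction. Heterozygotes must display both alleles, since shorter fragments can amplify preferentially. We will test counts against 60:120:60 by chi-square and investigate any clear departure before analyzing roots.

Estimation and interpretation. We will report the difference in mean root length with a 95% confidence interval. A substituted allele will first be backcrossed for about six generations, and key findings will need independent confirmation because alleles can behave differently. Any claim of product loss will rest on protein, as transcripts may persist.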